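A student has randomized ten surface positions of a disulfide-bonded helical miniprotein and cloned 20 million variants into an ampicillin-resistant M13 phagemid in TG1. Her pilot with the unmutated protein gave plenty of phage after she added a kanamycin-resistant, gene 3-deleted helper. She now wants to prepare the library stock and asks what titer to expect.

**Does the pilot predict her yield?**

No. Superinfected libraries can yield several logs less than their parent, possibly because phagemids encoding harmful variants spread between producers through F pili. That explanation is unproven.

**How can she check?**

She should superinfect small parent, library and mixed cultures. A mixture yielding far below its parent share indicates suppression.

**What should she do if the library yields poorly?**

She should electroporate purified library plasmids into F-negative DH5alpha already carrying helper DNA, then grow overnight at 32°C with both antibiotics. TG1 remains her strain for cloning, titering and recovery.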